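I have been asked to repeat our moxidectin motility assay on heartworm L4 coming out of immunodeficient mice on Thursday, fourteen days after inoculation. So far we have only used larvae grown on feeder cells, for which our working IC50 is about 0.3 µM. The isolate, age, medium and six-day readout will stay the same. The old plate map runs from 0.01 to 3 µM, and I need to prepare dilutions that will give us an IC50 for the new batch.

That map could leave every larva moving. Cultured L4 stay motile but are stunted, which probably explains why they are so much easier to paralyse. For larvae from mice, I should expect a moxidectin IC50 in the tens of micromolar, so my series must reach two to three logs above our working value. I will use 0.3, 3, 10, 30, 60 and 100 µM, plus vehicle matched to the highest solvent level. First I will check that the top doses stay dissolved in complete medium. If immotility never reaches 50%, I will report the IC50 as above the highest usable dose.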